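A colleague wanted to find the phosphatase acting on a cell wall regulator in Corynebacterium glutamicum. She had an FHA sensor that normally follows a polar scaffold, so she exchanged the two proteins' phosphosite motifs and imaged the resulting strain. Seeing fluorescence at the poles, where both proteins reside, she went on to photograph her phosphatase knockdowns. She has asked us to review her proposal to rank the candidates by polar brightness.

The ranking may describe the scaffold, which could retain the sensor through another surface or through plentiful, accessible phosphothreonine. First confirm that both chimeras are phosphorylated, and change each threonine separately to alanine. If recruitment still follows the scaffold, model both complete phosphoproteins with the sensor. Disrupt scaffold-specific contacts beyond the motif on each partner and together, controlling for phosphorylation, sensor level, and aggregation. Try domains with other preferences too, since convergence on the scaffold would suggest availability. Retargeting is unproven, so rank only signal that requires the kinase and the regulator's threonine.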